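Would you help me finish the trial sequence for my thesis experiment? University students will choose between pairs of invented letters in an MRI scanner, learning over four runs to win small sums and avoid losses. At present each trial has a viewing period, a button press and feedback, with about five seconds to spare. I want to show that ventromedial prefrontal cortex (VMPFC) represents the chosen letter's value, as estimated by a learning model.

Chosen value and confidence rise together. In young adults who rate confidence while learning from monetary gains and losses, the ratings predict VMPFC activity during viewing better than fitted value, which keeps no clear average effect beside them. Your current sequence cannot separate the two.

Spend the spare seconds on a rating before feedback. Ask for the probability that the better letter was chosen, from 50% to 100% in 5% steps, with a random cursor start.

Z-score ratings and value within each student and run, across gains and losses together, and check collinearity. Attach both to one viewing regressor with orthogonalisation off. Using an independent VMPFC mask, fit otherwise identical models with and without confidence. Test the joint coefficients against zero and, by paired t-test, against each other.

If value drops out and confidence is stronger, say that ratings predict better, which leaves open what VMPFC computes. If neither result is clear, gather more data. Claim value beyond confidence only if value remains significant in the joint model.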